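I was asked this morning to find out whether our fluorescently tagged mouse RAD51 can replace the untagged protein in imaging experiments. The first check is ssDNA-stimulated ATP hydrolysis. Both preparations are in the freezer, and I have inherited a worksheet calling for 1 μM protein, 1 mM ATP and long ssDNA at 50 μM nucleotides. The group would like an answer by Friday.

The worksheet puts me at 50 nucleotides per protomer, where I would not trust a match. Human RAD51 passes its best rate near 3 and then drops, so surplus DNA can erase an almost twofold gap between proteins. I could approve a harmful tag simply by handicapping my control. I don't know that mouse protein behaves this way, and it might plateau, so I need both curves.

I'll keep the protein and ATP as written and use 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides, expecting the useful comparison around 3 μM. I'll plot absolute rates so that any change in basal activity stays visible.

If tagging lowers the maximum without moving it, I have little reason to blame binding. If it pushes the maximum toward more DNA, I'll suspect binding or assembly, requantify both stocks and run a gel shift.

Given a common optimum, I'll also compare Km there, using triplicates from 5 μM to 1 mM ATP. Strand exchange will need its own test before I sign off.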